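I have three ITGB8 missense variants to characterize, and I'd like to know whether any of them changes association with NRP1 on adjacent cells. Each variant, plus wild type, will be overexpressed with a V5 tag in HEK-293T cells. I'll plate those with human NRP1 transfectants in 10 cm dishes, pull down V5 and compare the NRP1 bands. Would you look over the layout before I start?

Give every construct a second arm with rat Nrp1 co-transfected into the integrin cells. Wild-type β8 in this system needs Nrp1 in its own cells to pull down a visible amount from neighbours. Your layout could therefore leave every lane empty, which would neither rank the variants nor prove that binding is confined to one cell. Since the effect has been seen only on unquantified blots of this pair, establish it with wild type first.

Keep the rat plasmid dose constant. Trypsinize and mix the populations a day after transfection, then allow 48 hours together. Use an antibody that sees human NRP1 but gives nothing in lysate containing only the rat protein.

Each construct needs two controls. Empty-vector neighbours expose cross-reaction with co-precipitated rat Nrp1, while pooling separately lysed populations exposes complexes formed during handling. Express NRP1 relative to recovered V5, so that poor expression isn't mistaken for poor binding.

Compare variants only in an arm where wild type gives a band and both controls are blank. If neither arm qualifies, leave the variants unranked.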